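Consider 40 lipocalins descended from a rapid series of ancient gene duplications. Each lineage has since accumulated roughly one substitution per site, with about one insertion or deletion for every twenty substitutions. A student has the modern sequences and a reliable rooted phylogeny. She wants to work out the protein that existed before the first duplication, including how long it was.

Because the duplications came quickly, most changes occurred independently on long terminal branches. No sequence has a close partner, so gap placement is ambiguous.

An aligner can then err in two directions. Overalignment merges unrelated residues, whereas underalignment splits homologous residues into separate columns. Reconstruction asks whether each column was present in the ancestor. If both halves of a split column are judged present, one residue becomes two. This probably explains why underalignment does more harm, and it makes excess ancestor length a useful warning.

One might deduce that the correct guide tree cures this, but that does not follow. It helps PRANK throughout, yet can worsen PAGAN and Clustal Omega near the root. That behaviour is known only from simulation and remains unexplained.

She should therefore start with MAFFT L-INS-i (`--localpair --maxiterate 1000`), usually stronger at the root, and compare it with tree-guided PRANK. Both untrimmed alignments go into marginal reconstruction on her phylogeny, with indels inferred by likelihood. To verify the choice, she can simulate families, align each inferred root to the true one, and calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.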